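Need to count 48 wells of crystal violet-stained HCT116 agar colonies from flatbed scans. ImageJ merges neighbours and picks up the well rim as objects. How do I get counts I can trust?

Exclude the rim with a fixed circular selection, split neighbours with a watershed, and validate one set of settings against hand counts. Fiji can do all of this in a recorded macro.

Check the resolution first. At 1,200 dpi a 100 micrometre colony is only about five pixels across, so rescan at 2,400 dpi if you can, with the plate lid off, in transmission mode if available. Turn automatic corrections off and save as TIFF. If the agar is purple, several water washes will improve contrast.

Set the scale, take the green channel, apply a one pixel Gaussian blur, and subtract the background with a rolling ball radius comfortably larger than your biggest colony, ticking Light background. Place identical circles just inside the rim shadows and save them in the ROI Manager, checking alignment on each scan. Choose one threshold using sparse and crowded wells, convert to a mask, then run Fill Holes and Watershed. Run Analyze Particles within each circle, starting with circularity 0.5 to 1.0 and a minimum area of 0.008 square millimetres, equivalent to a diameter of 100 micrometres. Save the outlines so you can see what was counted.

If pairs still merge, use Find Maxima on the blurred greyscale image, adjusting prominence until each dark centre gets one point. If single colonies get split, increase the blur slightly.

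Hand count six to eight wells with the Multi-point tool, blind to treatment, using the same circles and size cutoff. Include every main condition and the full density range. Agreement within about 10% is reasonable, provided the error doesn't track density or treatment. Then lock the settings, run all 48 and glance through the overlays.

Colonies overlapping at different depths may be inseparable in a scan. If that is common, report stained area fraction for all wells, which reflects both size and number, or count under a microscope where you can focus through the gel.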